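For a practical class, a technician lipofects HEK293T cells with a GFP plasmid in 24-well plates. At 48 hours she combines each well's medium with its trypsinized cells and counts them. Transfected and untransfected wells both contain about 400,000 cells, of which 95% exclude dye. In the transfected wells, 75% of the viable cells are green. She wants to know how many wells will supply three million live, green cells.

Dividing three million by 400,000 would give too few wells, because some counted cells are dead and others are not green. The right number follows from how each count arises.

A well contains N cells. A fraction v of them are alive, and a fraction p of those express GFP. The useful yield is therefore N × v × p.

Before scaling that yield, consider whether transfection has depressed it. In sensitive lines, lipofection sets off caspase-dependent apoptosis, and the dead cells float away unnoticed. In that case, a pan-caspase inhibitor such as Q-VD-OPh, given shortly before the complexes and left in, can improve survival and expression. Here, however, the medium was included in the harvest, and both cell number and viability match the untransfected wells. There is no excess death to prevent, so the ordinary protocol and calculation apply.

1. Find the living cells per well, which come to 400,000 × 0.95 = 380,000.
2. Find the living, green cells, which come to 380,000 × 0.75 = 285,000. The green percentage was measured among viable cells, so it is the correct multiplier.
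3. Divide the target by that yield. Three million ÷ 285,000 is about 10.5, making 11 wells the minimum.
4. Allow for handling. If she budgets for recovering 80% of the cells, she needs 3,000,000 ÷ 228,000, which rounds up to 14 wells.
5. Transfect those wells with the same seeding density, DNA amount, lipid volume, and medium as before. Keep additional untransfected wells to set the fluorescence threshold.
6. Harvest at 48 hours in the same way, and recheck count, viability, and fluorescence before distributing the cells.

She should prepare 14 transfected wells with her existing recipe. Only a later batch with clearly fewer living cells than its controls would give her reason to investigate cell death.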